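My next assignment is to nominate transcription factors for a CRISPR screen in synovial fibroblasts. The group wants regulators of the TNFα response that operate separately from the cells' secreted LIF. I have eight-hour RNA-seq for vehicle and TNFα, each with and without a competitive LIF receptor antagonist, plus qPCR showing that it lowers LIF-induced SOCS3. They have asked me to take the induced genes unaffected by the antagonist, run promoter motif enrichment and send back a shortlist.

My shortlist depends on those genes really being independent of LIF, and SOCS3 cannot establish that. Each gene has its own dose-response curve. Any that saturate at a trace of LIF could stay fully induced under partial blockade. I could end up putting the most LIF-sensitive genes in the independent set, then screening the very pathway we meant to avoid. These files cannot tell me whether that has happened, so I need some bench work first.

1. I'll request an eight-hour LIF dilution series, measuring SOCS3 and the candidate genes, and extending down until even the most sensitive candidates return to baseline.

2. I'll estimate the surviving activity as L/(1 + B/K), with L the LIF concentration, B the antagonist concentration and K its dissociation constant. I can check that by locating inhibited SOCS3 on its own curve under matched conditions. The residual must fall near the bottom of each responsive candidate's curve.

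3. We'll titrate antagonist against LIF that fully induces those candidates and covers plausible endogenous exposure. The dose must be nontoxic and bring the candidates themselves close to baseline. This is where I most want the effort spent.

4. We'll repeat vehicle, TNFα and LIF, each with and without that dose.

5. We'll cross-check by silencing LIF and measuring its protein in lysate and medium. Partial silencing may miss sensitive genes. Effects seen only with silencing could reflect incomplete blockade, intracellular action or off-target effects.

Then I'll sort the genes. Those whose TNFα induction falls have evidence of a receptor contribution. Those unchanged despite verified blockade of their own LIF response enter the motif analysis. Those still induced by LIF through the antagonist remain unresolved and stay out. Genes that never respond to LIF alone lack this control, so I'll analyze them separately. Any shortlist sent before then will be marked provisional.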